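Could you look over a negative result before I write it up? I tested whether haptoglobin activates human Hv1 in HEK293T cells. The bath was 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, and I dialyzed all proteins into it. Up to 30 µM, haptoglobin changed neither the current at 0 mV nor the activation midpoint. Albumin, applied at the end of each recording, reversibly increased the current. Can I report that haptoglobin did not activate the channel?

Yes, you can report that for the concentrations you tested.

A flat result would be hard to interpret if the external solution contained EGTA or EDTA. In HEK293T cells, those chelators move Hv1 activation roughly 40 mV negative on their own and can leave an activator with nothing to add. Your bath contains only buffer, salt and glucose, and your proteins were dialyzed into it, so that concern does not apply. The albumin response also shows that the channels could still be stimulated.

Go ahead with the standard analysis.

1. Convert currents to conductance with G = I/(V − Vrev), using each cell's measured reversal potential.
2. Fit a Boltzmann curve before and during haptoglobin to obtain the half-activation voltage.
3. Report the mean paired change in that voltage and in current at 0 mV, with confidence intervals, so readers can see how large an effect you can exclude.
4. Show albumin alongside as the positive control.

State the solutions, and conclude that haptoglobin produced no detectable activation at up to 30 µM under these conditions.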